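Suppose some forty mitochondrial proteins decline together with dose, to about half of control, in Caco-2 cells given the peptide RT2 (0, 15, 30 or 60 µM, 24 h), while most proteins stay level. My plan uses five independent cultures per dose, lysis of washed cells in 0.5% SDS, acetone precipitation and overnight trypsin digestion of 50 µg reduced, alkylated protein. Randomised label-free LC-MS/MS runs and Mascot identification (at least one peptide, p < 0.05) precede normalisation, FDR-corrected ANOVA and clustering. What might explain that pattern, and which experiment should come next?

Let's imagine we report mitochondrial protein loss and later prove wrong. Working backwards, we first reach the mass spectrometry. Single-peptide identifications admit some false matches, and weak signals can quantify poorly. But those errors would have to select forty proteins from one organelle and halve them in dose order across five cultures per dose. Randomisation separates instrument drift from dose, and the level majority argues against a normalisation problem. A few entries may be wrong, but the whole pattern is unlikely to be.

Further back is extraction, which our statistics cannot check. If RT2 made mitochondrial proteins harder to dissolve, before or after acetone precipitation, we would record that as a decline. However, SDS dissolves mitochondrial membranes well, and ordinary precipitation losses should be similar at every dose. We would need a selective, treatment-dependent loss of half the material, which is unlikely, especially if soluble matrix proteins fall too.

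That leaves interpretation. We analyse equal protein from washed, attached cells, so we measure the mitochondrial share of protein in the survivors. Selective detachment could shift that share, but halving it would take substantial loss of cells unusually rich in mitochondria. A decline at doses that spare the monolayer would dispose of that explanation.

Our likeliest reading is therefore a real, dose-dependent depletion, plausibly from mitochondrial damage followed by mitophagy, or from reduced biogenesis or import. A fall across all mitochondrial compartments would suggest less organelle mass, whereas a fall confined to respiratory subunits or mitoribosomes would suggest a selective defect. Next we should run a time course, at roughly 2, 6, 12 and 24 hours, measuring membrane potential, viability and mitochondrial DNA, and blotting direct lysates for TOM20, citrate synthase and several hits. Early depolarisation followed by protein loss that bafilomycin rescues would support mitophagy, while earlier transcript declines without rescue would favour reduced biogenesis.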